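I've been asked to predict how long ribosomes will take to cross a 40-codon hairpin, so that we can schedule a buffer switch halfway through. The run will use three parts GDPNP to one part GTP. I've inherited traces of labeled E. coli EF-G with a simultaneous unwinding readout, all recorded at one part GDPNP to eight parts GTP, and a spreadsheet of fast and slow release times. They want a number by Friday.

I could just make stalls more frequent, but I'd probably underestimate their length severalfold. Kinetics suggest that EF-G escapes by replacing GDPNP with GTP while bound, so extra analog keeps renewing each stall.

I need 1:8, 1:1 and 3:1 at equal total nucleotide, plus GTP alone. I'll fit two exponentials to each set of productive release times, correct for bleaching, and see whether τslow rises along with the slow fraction f. Using the 3:1 values, the halfway time averages roughly 20[fτslow + (1 − f)τfast + tother], where tother is the measured remainder of each cycle.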